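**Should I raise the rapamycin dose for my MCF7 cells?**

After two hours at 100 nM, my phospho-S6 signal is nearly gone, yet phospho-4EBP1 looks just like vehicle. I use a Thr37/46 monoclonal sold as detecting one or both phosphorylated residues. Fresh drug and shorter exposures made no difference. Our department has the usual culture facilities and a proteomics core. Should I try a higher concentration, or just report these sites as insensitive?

**Accepted answer**

Hold off on both. Your antibody adds singly and doubly phosphorylated 4EBP1 together. If rapamycin turns double into single, the band can stay put despite real inhibition. How often this happens is not well established, but your core can check your cells.

Grow light and heavy SILAC cultures, give the heavy ones your present dose and the light ones vehicle, and mix lysates 1:1 by protein. Digest 200 µg with an enzyme that spares the epitope and does not cut between the sites. After desalting, pull down the peptides with that very monoclonal on magnetic beads, wash, and submit them for MALDI.

The two forms lie 79.97 Da apart, and each has its own heavy partner. Work out heavy/light for each pair, then divide by heavy/light for a separately captured, unmodified 4EBP1 peptide. Repeat with the labels reversed, which should invert the raw ratios.

Keep the two answers apart. If double goes down while single goes up, your dose was already working. You would need MS/MS to say which threonine keeps its phosphate.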